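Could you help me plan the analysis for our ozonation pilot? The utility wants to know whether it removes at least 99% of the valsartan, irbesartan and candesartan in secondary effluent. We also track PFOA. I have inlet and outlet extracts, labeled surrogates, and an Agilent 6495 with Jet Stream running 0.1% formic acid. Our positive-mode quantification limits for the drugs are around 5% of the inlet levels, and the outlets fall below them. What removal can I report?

At present, you can claim only more than about 95%. Demonstrating 99% requires limits five times lower, so rerun the extracts with 1 mM ammonium fluoride replacing the formic acid. A two- or threefold benefit would be insufficient, but most sartans can gain about tenfold as [M+H]+ on your source. PFOA will probably move just 20–40%, as is typical of perfluorinated acids and acidic herbicides in negative mode.

That forecast has a slim basis, so verify it first. Inject replicate 2 µL portions of a 5 ng/mL standard under both conditions, staying within the linear range. Flush well between additives, use wide windows and examine both polarities. Take each compound's ratio of mean areas, fluoride over acid.

Then recalibrate and set limits where the weaker transition has a signal-to-noise ratio of 10. Check that spikes into inlet and outlet extracts give 80–120% of the solvent response after background subtraction, and keep your surrogates. Report removal as 100 × (1 − outlet/inlet). For outlets that remain unquantifiable, substitute the new limit in that matrix and report a lower bound.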